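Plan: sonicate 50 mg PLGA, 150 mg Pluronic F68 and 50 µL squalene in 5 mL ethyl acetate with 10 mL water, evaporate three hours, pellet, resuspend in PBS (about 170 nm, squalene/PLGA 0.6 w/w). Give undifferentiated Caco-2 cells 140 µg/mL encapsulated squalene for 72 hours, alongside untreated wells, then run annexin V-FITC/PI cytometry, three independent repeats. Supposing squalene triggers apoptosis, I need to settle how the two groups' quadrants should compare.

I first wonder whether the carrier could shift the quadrants by itself, since untreated wells receive no polymer. At a ratio of 0.6, 140 µg/mL squalene brings about 230 µg/mL PLGA, which Caco-2 cells generally tolerate. Even complete hydrolysis would give only roughly 3 to 4 mM acid, and just a fraction of that will enter the buffered medium in three days. Evaporation and pelleting should remove most of the ethyl acetate and free Pluronic. Empty particles would help attribute the effect to squalene, but I don't expect the carrier to change the comparison.

Next I consider timing and harvest. By 72 hours, some apoptotic cells will have lost membrane integrity and detached, so I would pool the floating cells with the adherent ones. Detaching Caco-2 cells can also cause some staining, but gentle handling should leave a modest background in both groups, too small to hide a substantial response.

If squalene triggers apoptosis, I therefore expect untreated cells to sit mostly in the double-negative quadrant, and treated cells to show a smaller viable fraction with more annexin-positive, PI-negative cells (early apoptosis) and more double-positive cells (late apoptosis or secondary necrosis). The PI-only quadrant should stay small in both. Late cells may well outnumber early ones after three days, so I would use the sum of the two annexin-positive quadrants as the main comparison, and it should be higher with treatment.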